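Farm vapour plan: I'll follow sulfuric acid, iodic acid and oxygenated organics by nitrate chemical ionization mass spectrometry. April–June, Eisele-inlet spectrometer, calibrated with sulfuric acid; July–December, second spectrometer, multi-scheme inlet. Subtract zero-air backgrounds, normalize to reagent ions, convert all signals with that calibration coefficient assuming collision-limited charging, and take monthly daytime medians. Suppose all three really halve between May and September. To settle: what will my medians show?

The calibration coefficient belongs to the first spectrometer and its inlet, but September is measured on the second. Reagent-ion normalization corrects for ion supply, leaving differences in reaction time, wall losses and mass-dependent transmission. These can plausibly change sensitivity twofold, as much as the real decline.

September/May ratios will equal 0.5 times the second instrument's relative sensitivity. Double the sensitivity gives no apparent change, while half gives a fall to one quarter. The factor may differ among vapours, so the medians cannot establish the halving as planned.

I'll calibrate the second system with sulfuric acid and run both side by side in June to derive corrections for each vapour class.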